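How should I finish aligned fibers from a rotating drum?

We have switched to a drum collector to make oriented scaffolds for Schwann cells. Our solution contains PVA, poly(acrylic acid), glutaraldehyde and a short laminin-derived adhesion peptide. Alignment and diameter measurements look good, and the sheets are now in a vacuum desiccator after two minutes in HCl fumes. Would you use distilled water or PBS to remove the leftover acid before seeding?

Best answer: Use neither yet. Put the dry sheets straight into 1 M NaOH at room temperature for 12 hours, taking care because it is caustic. Then exchange culture medium until the pH stays at its normal value.

That order keeps the peptide in without extra coupling chemistry. Start with water, PBS or medium and it seeps out over about a day, leaving aligned fibers no more adhesive than ordinary PVA.

Why base works is unknown, and your peptide must withstand it. Check retention by soaking a treated sheet containing fluorescent peptide in water.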